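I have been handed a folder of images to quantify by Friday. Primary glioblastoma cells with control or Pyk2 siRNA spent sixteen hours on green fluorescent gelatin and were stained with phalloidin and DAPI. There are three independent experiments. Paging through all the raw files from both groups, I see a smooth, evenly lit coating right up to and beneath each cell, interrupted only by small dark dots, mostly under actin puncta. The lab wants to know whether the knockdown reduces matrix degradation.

These images arise because proteases release labeled gelatin from the glass, leaving darkness where the coating used to be. Cells can also make dark gaps by pulling the film away, and a knockdown that alters adhesion or contractility can cause this even when controls leave it intact. If that had happened, I would need to outline the tears and score them separately, since counting them could conceal an inhibition.

Pulled gelatin has to go somewhere, though. It would show as bright bunches or wrinkles beside sharp-edged gaps. I have already seen every raw image, including the knockdowns, and the film is smooth throughout, with dots where I expect invadopodia. Ordinary thresholding is adequate.

I will choose one threshold that separates intact coating from clear digestion and apply it to both groups. For each coverslip, I will divide the total dark area by the nuclei in the same fields. I will also count the percentage of cells with actin puncta over dark spots, because that can stay steady while degradation changes. Then I will compare the groups across the three experiments.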